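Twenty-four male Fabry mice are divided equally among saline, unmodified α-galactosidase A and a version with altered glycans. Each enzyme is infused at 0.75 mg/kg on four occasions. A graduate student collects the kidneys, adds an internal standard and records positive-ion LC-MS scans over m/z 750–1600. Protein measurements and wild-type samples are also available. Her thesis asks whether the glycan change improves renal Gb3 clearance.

Judge the two enzymes by non-hydroxylated Gb3, and present the mono- and di-hydroxylated classes as separate results.

**1. Why would the overall sum serve her poorly?**

Species carrying extra ceramide hydroxyls remain close to untreated levels in mouse kidney. With a persistent amount H and responsive remainders A and B, totals give (A + H)/(B + H). This approaches one as the remainders shrink, even when A/B is far from one.

**2. How does she get from scans to an answer?**

She defines the species in pooled saline and treated samples, allowing 15.9949 Da for each additional hydroxyl. She converts peaks to amounts per milligram of protein and sums them by class in every animal. Her main estimate is the modified-to-unmodified ratio of geometric means for the non-hydroxylated class, with confidence limits.

**3. What must she check before writing her conclusion?**

She calculates 100 × treated/saline for each class and the total. Support for hydroxylated Gb3 resistance is sparse, so she should confirm it and report any decrease. If both enzymes restore non-hydroxylated Gb3 to wild-type values, separating them will take a smaller dose.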